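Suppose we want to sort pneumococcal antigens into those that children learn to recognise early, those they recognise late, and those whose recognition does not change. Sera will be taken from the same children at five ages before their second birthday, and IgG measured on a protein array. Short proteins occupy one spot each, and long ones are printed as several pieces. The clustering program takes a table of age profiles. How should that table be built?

The long proteins have several spots each, so a rule for combining them will shape the clusters. Taking the brightest is tempting, but one piece sometimes stays high at every age while the others change. The protein then lands in the unchanging group. ZmpB behaves this way in heavily colonised infants, although pieces of other pneumococcal antigens generally move together.

Averaging is an unreliable repair. ZmpB's conserved N-terminal region dominates even its mean, and whenever just one of k pieces rises by d, the mean gains only d/k. Watching for a change of top piece also fails, since the same one can lead throughout.

Before clustering, therefore, plot each piece's normalised log signal against age, and let the curves determine the rows. Where they run parallel, enter either the maximum or the mean log signal, using the same pieces at all ages. Where only one responds, enter that piece. Where the brightest is level and others move, enter the dominant region and the other pieces as separate, labelled rows, and allow them to join different clusters.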